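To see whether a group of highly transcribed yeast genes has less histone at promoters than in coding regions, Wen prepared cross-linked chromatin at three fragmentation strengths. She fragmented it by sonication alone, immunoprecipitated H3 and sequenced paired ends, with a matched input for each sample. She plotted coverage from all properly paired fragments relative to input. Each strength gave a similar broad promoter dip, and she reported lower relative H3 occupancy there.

Wen's analysis suits her experiment. A promoter dip needs a second look when histone ChIP follows MNase digestion, because the enzyme cuts inside fragile nucleosomes even at low doses. Their remnants then fall outside the nucleosomal size window or disappear beneath intact particles. In that setting, one profiles the lightest digest's fragments under 140 bp, normalized separately, and checks that they fade with more enzyme.

Wen's chromatin was broken only by sonication. No nuclease trimmed the DNA to protected footprints, so fragment length does not sort fragile particles from stable ones. Isolating her shortest inserts would throw away data without revealing a hidden class of nucleosomes.

She should proceed with all properly paired fragments, scale each library by its total, and divide ChIP coverage by matched input. She can then compare promoter and coding-region averages and check agreement across her samples. Her conclusion of lower relative H3 occupancy stands, at the resolution of a few hundred base pairs that shearing allows. It does not claim that the promoters are entirely free of histones.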